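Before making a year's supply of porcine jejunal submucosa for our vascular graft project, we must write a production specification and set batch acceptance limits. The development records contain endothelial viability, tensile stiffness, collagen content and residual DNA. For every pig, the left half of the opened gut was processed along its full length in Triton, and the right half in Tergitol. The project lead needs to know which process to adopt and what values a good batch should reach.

1. Obtain a comparison of both detergents within each tissue region before specifying anything. This submucosa has adjacent smooth and wrinkled regions, which left and right halves can separate. Smooth tissue can support about 40 percentage points more endothelial viability at a week, enough to put the wrong detergent into production. The existing records mix side with detergent and cannot supply even a provisional choice. Similar DNA, collagen or histology does not rescue them.
2. Inspect old photographs and offcuts, since these may reveal what each process received.
3. On fresh sheets, remove the serosa, photograph both regions and cut along their boundary. Go by appearance, because their relation to the mesenteric border is not established. Record thickness and native DNA to support the labels.
4. Randomly divide every region of every pig between the detergents. Adding pigs under the old allocation would only repeat the bias.
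5. Follow seeded cells for seven days or longer, because the first day's leader may fall behind.
6. Compute Tergitol minus Triton for each pig within each region. Report mean differences and confidence intervals with pigs as replicates, since pieces from one animal are related. Combine regions only where those differences agree.
7. Measure stiffness separately by region and loading direction, because a detergent can stiffen one region severalfold while barely affecting the other.
8. Subtract wrinkled from smooth viability under each detergent to size the regional effect in our hands. Confirm that the detergent ranking holds across pigs and matches cell spreading or tube formation.
9. Name both region and detergent in the specification, and derive acceptance limits from that combination. Otherwise, batches could pass or fail according to where they were cut.

Smooth tissue with Tergitol is a sensible first candidate, but the supporting evidence is narrow and does not cover implantation. Confirm it through these steps before committing the supply.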